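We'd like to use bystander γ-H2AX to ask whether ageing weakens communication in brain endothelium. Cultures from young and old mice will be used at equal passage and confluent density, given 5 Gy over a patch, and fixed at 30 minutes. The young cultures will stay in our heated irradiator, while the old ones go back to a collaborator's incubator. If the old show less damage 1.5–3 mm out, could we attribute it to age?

Most readers would ask whether the old cultures simply have fewer cells in contact, but you've matched confluent density. They should be asking why only one group takes a journey in the middle of the assay.

A signal that is rebuilt at every cell can cover long distances, provided each cell gets a strong enough prompt from the last. Motion probably weakens that prompt by blending the fluid at the cell surface with the much larger volume above.

Your old cultures alone would have their released ATP and other messengers blended away. They could look like poor communicators even if age made no difference, and travelling shams, having no radiation response, wouldn't reveal it.

Carrying these cells after partial irradiation can cut bystander damage in exactly your scoring band. We have modest evidence for the direction and no dependable figure for the size, so you couldn't adjust for it afterwards. Keep both ages in the heated irradiator, motionless and in their original medium, until they are fixed, and hand them over then. If live transport is essential, run moved and stationary dishes of each age, with matched shams and one fixation time, and judge ageing from the stationary pair.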